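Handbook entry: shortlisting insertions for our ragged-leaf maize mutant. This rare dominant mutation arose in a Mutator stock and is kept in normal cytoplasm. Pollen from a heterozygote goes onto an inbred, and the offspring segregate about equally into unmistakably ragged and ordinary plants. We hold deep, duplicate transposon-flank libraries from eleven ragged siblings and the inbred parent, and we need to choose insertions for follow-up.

Most people would first require the insertion in all eleven plants, and here that is right.

1. Check what the cross selects. In S-type male-sterile cytoplasm, only restored pollen functions, so new restorer mutations are selected and fertile descendants can lack the original. In normal cytoplasm, pollen needs no restorer, and nothing here favors new ragged mutations.
2. Keep insertions shared by all eleven and absent from the inbred, because deep duplicate libraries make missed calls unlikely.
3. Genotype more relatives by PCR, because linked insertions also pass.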